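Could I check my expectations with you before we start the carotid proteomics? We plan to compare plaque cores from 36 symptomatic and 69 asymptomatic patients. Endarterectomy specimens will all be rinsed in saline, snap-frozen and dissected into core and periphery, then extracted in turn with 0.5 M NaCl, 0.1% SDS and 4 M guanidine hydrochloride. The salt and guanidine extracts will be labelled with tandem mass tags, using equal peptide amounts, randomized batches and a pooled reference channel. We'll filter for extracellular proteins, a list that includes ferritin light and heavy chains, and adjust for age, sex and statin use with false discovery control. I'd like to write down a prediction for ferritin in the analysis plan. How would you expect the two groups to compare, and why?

The biology gives you a fairly clear direction. Symptomatic plaques more often contain intraplaque haemorrhage and abundant macrophages. Those cells digest erythrocytes, release iron from haem and make more ferritin to store it. When they die, that ferritin accumulates in the necrotic core.

If the study gave a misleading answer despite good batch and reference performance, I would look first at extraction, which precedes those controls. Ferritin is largely intracellular, whatever its annotation, and you aren't measuring the SDS fraction that removes cellular material. To erase the difference, though, nearly all the excess in symptomatic plaques would have to enter that fraction or remain as insoluble haemosiderin. That seems unlikely. Ferritin is soluble, and both necrosis and freeze-thawing make it accessible to the initial salt extraction. Partitioning could weaken the signal, especially in guanidine, but should not reverse it.

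Unequal blood contamination would also escape those controls. However, serum ferritin is typically of the order of 100 ng/mL against roughly 70 mg/mL of total protein, or a few parts per million at most. Residual serum in rinsed specimens should contribute very little beside iron-loaded macrophages. With equal peptide loading, extra blood protein would more likely dilute ferritin slightly than create an increase.

I would write: "Ferritin light and heavy chains will be more abundant in cores from symptomatic than asymptomatic patients after adjustment for age, sex and statin use, most clearly in the NaCl extract, consistent with greater intraplaque haemorrhage and macrophage iron storage." Expect overlap between the groups, since asymptomatic plaques can also bleed, and describe the measurement as extractable ferritin, since it won't establish that the protein was secreted.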